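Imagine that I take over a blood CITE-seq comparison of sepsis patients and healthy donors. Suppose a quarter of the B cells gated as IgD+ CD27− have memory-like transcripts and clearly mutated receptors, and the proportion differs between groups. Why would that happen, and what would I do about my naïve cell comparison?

I know this gate can admit many memory cells in CITE-seq, unevenly across disease groups. The reason is unresolved. Perhaps CD27 is detected poorly, or perhaps conventional markers miss some memory. Results vary by lab, and fluorescence sorting looks cleaner, so I'll check our staining and each donor's heavy-chain mutations and isotypes. Regating the same markers proves nothing about identity.

With contamination confirmed, I could pilot CD20, CD21 and CD24 gates, but they lose cells, are supported only computationally and may preserve the imbalance. I'll base my conclusions on individually reclassified cells.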